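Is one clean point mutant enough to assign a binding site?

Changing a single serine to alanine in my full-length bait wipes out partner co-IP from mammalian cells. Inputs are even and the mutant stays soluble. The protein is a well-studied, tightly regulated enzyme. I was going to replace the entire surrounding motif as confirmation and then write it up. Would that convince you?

Not yet. Does your enzyme have a known inhibitory phosphorylation site? A mutation hundreds of residues away can drive up phosphorylation there, so that binding disappears because the protein is switched off. Even inputs would not reveal this, and replacing the motif could do exactly the same thing.

If there is such a site, check its number in your isoform and spend your cloning effort on four lanes: wild type, your mutant, the inhibitory-site alanine mutant and the double. Probe the IPs for bait, partner and that phosphosite. The last two lanes should be blank with the phospho-antibody. Normalise to bait, then compare lane two with one and lane four with three, as lifting inhibition can boost binding on its own.

If phosphorylation climbs in lane two and binding returns in lane four, your serine is not essential, although its neighbours might be. A partial return could mean it does both jobs. No return is compatible with a contact, but you still need to rule out misfolding. The evidence for this effect is narrow, so I cannot give you odds, but those lanes will test your case.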